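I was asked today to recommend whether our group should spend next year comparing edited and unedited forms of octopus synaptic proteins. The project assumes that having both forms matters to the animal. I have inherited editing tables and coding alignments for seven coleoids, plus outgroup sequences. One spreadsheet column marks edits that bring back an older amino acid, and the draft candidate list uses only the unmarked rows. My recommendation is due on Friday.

First I must put the marked rows back and calculate how many substitutions to G should have happened if editability were worthless. Those rows show that G was once acceptable, which useful editing also requires. Even an unmarked site could prefer G today.

For each path, I'll call ancestral editing from two species other than the tested descendant, at least one descending from that ancestor. I need recoding and synonymous counts above 10% editing (N, S) and below 5% (Nw, Sw). Assuming weak sites prefer A and stronger unwanted editing is purged at least as well, at most NA = S × Nw/Sw strong sites prefer A. With background nonsynonymous and synonymous A-to-G rates RN and RS, my floor is NA × RN + (N − NA) × RS. I'll simulate sampling error to see whether observed replacements fall convincingly below it.

A deficit would support the project's premise, though it couldn't choose our proteins. Since labs disagree about coleoid replacement rates, I'll change the species set, then the ancestral calling rule, before recommending anything.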